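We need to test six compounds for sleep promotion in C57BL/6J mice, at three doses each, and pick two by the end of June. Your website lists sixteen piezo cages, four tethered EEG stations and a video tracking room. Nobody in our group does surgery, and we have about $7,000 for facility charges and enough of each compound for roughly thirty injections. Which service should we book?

Book the piezo cages. They need no surgery, and sixteen at once makes eighteen compound and dose combinations manageable. Four EEG stations would be too slow for the screen, and video tracking adds little as a sleep measure.

Compound is your tightest limit. Use six mice per dose, which takes eighteen injections per compound and leaves about twelve for losses and confirmation. With vehicle controls, that is roughly 130 sessions, or eight to nine full runs. Two cohorts of sixteen, dosed twice weekly in balanced order, would take about six to seven weeks including acclimation, provided three days is enough for washout.

Allow two to three days of acclimation, a baseline day and a practice vehicle injection. Dose at lights off, when there is most room to increase sleep, and include vehicle in every run. Choose your endpoint beforehand, such as minutes asleep in the first six hours.

Piezo can score motionless sedation as sleep, and the error can differ between compounds, so a sedative may outrank a better sleep promoter even after you subtract vehicle. Watch the animals after dosing, shortlist three and keep about a third of the budget for EEG/EMG. Test each at one dose, plus vehicle, in balanced order in four to six mice, and pick your two on EEG total and NREM sleep. Ask now for a quote on both stages and whether staff can do the implants, allowing two weeks for recovery. If cost or timing rules that out, choose provisionally on piezo plus an arousal check and confirm later.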